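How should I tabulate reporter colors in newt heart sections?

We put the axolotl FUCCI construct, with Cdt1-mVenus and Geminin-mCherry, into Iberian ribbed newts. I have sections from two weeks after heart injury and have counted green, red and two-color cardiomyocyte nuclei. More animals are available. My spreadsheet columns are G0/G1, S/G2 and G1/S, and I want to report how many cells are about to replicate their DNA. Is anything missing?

Rename the last column "G1/S or G2/M." In axolotl cells, this construct gives both colors at S entry and again from late G2 through mitosis, because the Cdt1 probe comes back before division. If it does so in newts, your count includes cells that have already replicated. Findings vary among labs, and yours is a different species, so film some cycling newt cells through a whole cycle first.

If you see two windows, give the next animals EdU continuously until fixation. The exposure must outlast G2 plus M without letting labeled daughters reach another G1/S. A brief pulse would miss both groups, since one has yet to replicate detectably and the other has finished.

Count condensed mitoses separately. Among the other two-color nuclei, call those without EdU G1/S and those with EdU G2/M. Multiply the two-color fraction by its unlabeled share to get the number you want.

Mitoses and most red nuclei should carry label. Extend the exposure if mitoses lack it, and cut it back if many green nuclei have it.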